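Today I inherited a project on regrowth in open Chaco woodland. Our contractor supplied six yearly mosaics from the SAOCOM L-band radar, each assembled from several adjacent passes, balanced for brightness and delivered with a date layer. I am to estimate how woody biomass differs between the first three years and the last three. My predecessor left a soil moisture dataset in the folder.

Each pass records its own day's wetness, and the contractor then rescales it. Leftover stripes may no longer follow soil moisture, so I cannot count on regression removing them.

Instead, I will map annual percentage change in linear power for all nine early–late pairings. Within neighbourhoods several passes wide, I will reject pass combinations whose change quartiles lie beyond the 10th–90th percentiles. Each year's count of retained pairings becomes its pixel weight in the period mean. These cutoffs come from ALOS, so I will vary them and inspect the seams.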